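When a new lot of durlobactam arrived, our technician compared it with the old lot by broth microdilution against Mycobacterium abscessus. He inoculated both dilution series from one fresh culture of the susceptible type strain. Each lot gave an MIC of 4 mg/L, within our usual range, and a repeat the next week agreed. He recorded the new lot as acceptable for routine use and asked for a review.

Compare the two lots' MICs directly: 4 divided by 4 is 1, so approve his record. Matching broth values are misleading when the question is whether an isolate has acquired durlobactam resistance, because changes such as PonA1 loss may show up only on agar. Here, both series received the same susceptible culture, so there is no difference between strains for broth to hide. Only the drug lot varied, and a large loss of potency would have raised its MIC. His routine check answers the question, and no agar retest is needed.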